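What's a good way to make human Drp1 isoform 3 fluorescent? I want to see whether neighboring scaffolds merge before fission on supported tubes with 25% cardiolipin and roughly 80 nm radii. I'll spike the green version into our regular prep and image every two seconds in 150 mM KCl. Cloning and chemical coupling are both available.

Best answer: Spiking makes a bad choice hard to detect. The bulk material goes on functioning whether or not the additive does, so success can't vouch for what you're watching. Your regular prep could sever tubes while the probe misses many scaffolds, and their mergers would go uncounted.

Alexa 488 maleimide, despite its size, can virtually eliminate Drp1's lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can retain it but may cause aggregation. Monomeric EGFP reduces activity at either terminus. Labs get conflicting results, so screen your own candidates unmixed.

Require binding to tubes after ten minutes and a wash. Also require that cardiolipin liposomes (100 µM lipid) clearly speed GTP hydrolysis by 1 µM probe, comparing absolute rates with wild type. Only then mix. One workable recipe is 0.5 µM C-terminal mEGFP fusion plus 0.5 µM unlabeled Drp1, with less fusion if cutting suffers.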